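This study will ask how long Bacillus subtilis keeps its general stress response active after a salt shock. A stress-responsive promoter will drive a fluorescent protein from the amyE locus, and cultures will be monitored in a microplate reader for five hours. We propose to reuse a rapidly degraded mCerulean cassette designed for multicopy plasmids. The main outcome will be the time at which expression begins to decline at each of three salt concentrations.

Integration at amyE leaves one copy of a cassette that was designed to work from many. That matters for its degradation tag. In a strain of Salmonella, and possibly others, AAV and LVA reporters that are readily measured on plasmids give no detectable plate reader signal from a single chromosomal copy, even when the promoter is strong. This is not established for B. subtilis, but a similar loss would make a real stress response appear absent. Reports also vary from lab to lab, so the reporter will be validated before the salt series.

Our starting design will be mNeonGreen with the slower ASV tag. In Salmonella, it gives up somewhat less than half its brightness and halves its signal in about an hour after translation ends. We are replacing mCerulean because ASV clears it more slowly there.

**Visibility.** We will integrate untagged, ASV and AAV versions at amyE behind the stress promoter. Three independent cultures of each will be induced with salt and read beside an identically treated nonfluorescent parent. The untagged strain must be clearly above background before we judge either tag.

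**Decay.** We will add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, having confirmed that they stop translation in our strains and that our selection markers protect against neither. Fluorescence and OD600 will be recorded every 10 minutes for three hours.

**Calculation.** Background-corrected fluorescence per OD600 for each tagged strain will be divided by the matching untagged value. We will take the time for this ratio to halve as the half-life, since continued brightening of existing protein can mask decay in the raw readings.

**Selection.** If AAV is clearly visible, we will choose the tag whose decay best suits the five-hour course. If AAV is dark, we will use ASV, provided it is visible and fast enough. If neither qualifies, we will run the salt series with a plasmid-borne reporter.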